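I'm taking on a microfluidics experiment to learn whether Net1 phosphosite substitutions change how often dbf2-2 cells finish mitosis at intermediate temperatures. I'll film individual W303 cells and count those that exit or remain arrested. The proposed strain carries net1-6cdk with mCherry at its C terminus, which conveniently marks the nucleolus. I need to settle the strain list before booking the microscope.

Filming more cells won't tell me whether an effect belongs to the substitutions or to that particular strain. In growth assays, untagged net1-6cdk suppresses dbf2-2 in W303, whereas a TEV-9Myc version reportedly worsens it. That may be the tag or a hidden genetic difference. It isn't established for mCherry, so I'll check.

I'll build and sequence a substitutions-only allele in W303, then film tagged and untagged doubles alongside the singles under identical conditions. If they diverge, I'll add wild-type Net1-mCherry and independent isolates. My claim about the phosphosites will come from the untagged cells.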